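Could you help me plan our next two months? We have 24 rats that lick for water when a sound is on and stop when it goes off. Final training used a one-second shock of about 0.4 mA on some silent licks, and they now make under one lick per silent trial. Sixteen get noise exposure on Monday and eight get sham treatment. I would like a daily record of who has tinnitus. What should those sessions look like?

Make them identical to final training, for shams too. Retain each rat's current, punish at most half of silent licks, spare the first two seconds, and allow no more than two shocks per preceding sound band and ten per session. Switching shock off may seem a cleaner test, but the rats would lose their restraint, and shams would cross the baseline cutoff as well. Tinnitus-like licking can persist under this limited punishment. Verify that shams remain suppressed, then identify exposed rats that consistently exceed the cutoff through weeks five to seven.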